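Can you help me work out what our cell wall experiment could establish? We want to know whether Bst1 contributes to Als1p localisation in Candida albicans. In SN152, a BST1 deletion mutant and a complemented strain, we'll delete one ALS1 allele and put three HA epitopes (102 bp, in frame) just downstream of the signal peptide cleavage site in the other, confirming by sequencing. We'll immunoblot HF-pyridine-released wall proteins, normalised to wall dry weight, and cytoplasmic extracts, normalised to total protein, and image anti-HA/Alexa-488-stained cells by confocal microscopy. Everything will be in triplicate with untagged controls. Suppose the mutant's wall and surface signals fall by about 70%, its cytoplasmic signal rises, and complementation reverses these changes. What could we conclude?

The position of the tag is the first thing to consider. Als1p needs its N-terminal signal peptide to enter the ER and its C-terminal signal to receive the GPI anchor whose remnant later links it to wall glucan. Your 34 residues sit just after the cleavage site, leaving both signals intact.

Could the insertion still disturb folding or export enough to mislead you? All three strains carry the same tagged protein, and it reaches the wall and surface in both the parent and the complemented strain. A general cost of tagging would therefore be shared. To produce your result, the tag would have to create a dependence on Bst1 that native Als1p lacks. That is unlikely, since Bst1 removes an acyl chain from the inositol of the anchor, at the opposite end of a very large protein. Any effect on ligand binding would not matter for a localisation measurement.

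The readouts also support one another. HF-pyridine cleaves the phosphodiester linkage holding GPI proteins in the wall, so that blot reports covalently attached Als1p and shows that the weaker staining is more than epitope masking. The rise in the cytoplasmic extract argues against simply making less protein, and complementation ties the redistribution to BST1. The untagged controls establish antibody specificity, and ALS1 copy number is matched throughout.

You could conclude that Bst1 is needed for efficient localisation of Als1p to the cell wall. Without it, wall and surface levels fall to about 30% of the parental level and more protein is held in the non-wall fraction, most likely in secretory compartments recovered in your cytoplasmic extract. The remaining signal means the requirement is partial. Impaired transport of Als1p with an unremodelled anchor is the likely explanation, although these measurements do not identify the exact step that is delayed.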